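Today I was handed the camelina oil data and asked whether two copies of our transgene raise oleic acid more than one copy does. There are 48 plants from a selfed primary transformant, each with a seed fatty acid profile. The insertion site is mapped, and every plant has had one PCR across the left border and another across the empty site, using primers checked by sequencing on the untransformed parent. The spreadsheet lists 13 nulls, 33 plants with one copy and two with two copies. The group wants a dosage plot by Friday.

The plot depends on the copy column, and I doubt that column. With disomic inheritance, a third of the 35 carriers should be homozygous, so I expected about twelve.

Camelina is hexaploid. In the parent, the perfectly matched empty site can outcompete its homeologs and give a clean read. In a homozygote, both target copies are too long to amplify, so the primers may copy a homeolog of the same size. That plant then lands in my one-copy group and blurs any dosage effect. Neither parental DNA nor a water control would warn me. I don't know how common this is, so I need to test these plants.

First I will align the site with its homeologs and paralogs, checking that the primers end on distinguishing bases and enclose diagnostic differences. I will also try both border PCRs.

The decisive job is to sequence the empty-site band from the two-band plants themselves. I will compare the reads with each homeolog and with the genomic part of the border product. Target sequence supports one copy, while consistent homeolog bases mean probably two.

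If the reads are off target, I will redesign with more 3' mismatches to the homeologs, widening the interval if needed. Suspected homozygotes must lose the band while hemizygous siblings keep it, and one homozygote becomes my negative control.

If the reads are on target, I will retest the two supposed homozygotes, since their reactions may simply have failed. The chance of none among n carriers is (2/3)^n, which is negligible here. I would then suspect the insertion, especially if one border won't amplify. A lethal deletion or rearrangement would be only a guess, but I would ask for another event and stop assuming Mendelian ratios.

For key plants, I will run the border PCR on about 16 unselected selfed offspring. A normal hemizygote gives at least one negative 99% of the time, and a homozygote gives none. Then I can draw the plot.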